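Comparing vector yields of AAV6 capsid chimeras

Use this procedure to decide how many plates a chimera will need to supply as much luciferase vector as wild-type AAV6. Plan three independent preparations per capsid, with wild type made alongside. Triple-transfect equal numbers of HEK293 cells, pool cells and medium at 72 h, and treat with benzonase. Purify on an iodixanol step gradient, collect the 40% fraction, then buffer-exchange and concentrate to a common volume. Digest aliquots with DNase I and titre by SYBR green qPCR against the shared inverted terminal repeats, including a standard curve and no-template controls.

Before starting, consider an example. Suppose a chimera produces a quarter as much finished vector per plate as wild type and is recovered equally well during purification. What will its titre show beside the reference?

This titration was developed for natural AAV serotypes, and it relies on the capsid shielding its genome from DNase and then releasing it for PCR. Your chimera could differ, but particles that survive benzonase, iodixanol and concentration are unlikely to fail at the DNase step, and PCR denaturation opens AAV capsids. Equal recovery is already given.

You might also worry that qPCR counts genomes and misses empty capsids. The two preparations could indeed contain different total numbers of particles, but empties carry no luciferase and are depleted in the 40% fraction. Protected genomes are the right unit for your question, and capsid counts would only help explain why the yield is low.

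Finally, ITR hairpins can skew absolute titres against a plasmid standard, sometimes severalfold. Both vectors carry the same genome and use the same curve, so that bias cancels in the ratio.

Expect the chimera to titre at about 25% of wild type in the common volume, or roughly two cycles later at the same dilution. Plan on four times as many plates to supply the same number of vector genomes.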